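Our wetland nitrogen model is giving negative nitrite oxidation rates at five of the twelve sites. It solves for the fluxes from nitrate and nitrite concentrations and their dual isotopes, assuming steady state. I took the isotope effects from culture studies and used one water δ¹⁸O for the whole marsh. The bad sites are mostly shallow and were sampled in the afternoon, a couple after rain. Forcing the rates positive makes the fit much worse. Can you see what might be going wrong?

My best bet is that steady state fails at those sites. Shallow water changes quickly through the day and after rain, and the solver can absorb that as negative oxidation. I'd check these in order:

1. Nitrite or nitrate may be changing in storage or arriving in runoff. Add plausible accumulation and input terms, and see whether the rates turn positive. Rain nitrate is especially influential, with δ¹⁸O around +60 to +80‰.
2. Water δ¹⁸O probably varies, since evaporation enriches shallow water and rain shifts it. Measure it by site, and allow temperature- and pH-dependent nitrite-water exchange.
3. A sink may be missing. Afternoon algal uptake fractionates differently from denitrification, so try adding assimilation.
4. Culture isotope effects may not transfer, because diffusion into sediment suppresses their expression. Try much smaller reduction effects, and confirm that nitrite oxidation has an inverse nitrogen effect in your sign convention. Oxygen effects fitted in ¹⁸O-labelled water may also be biased if the cells exchanged nitrite oxygen rapidly, so in that case favour values from near-natural water and test the full range.

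The quickest test is to refit the five sites without oxygen isotopes, if the fluxes remain identifiable. Recovery points to the second cause, rain nitrate or the oxygen isotope effects. Otherwise, vary the assumptions individually. Also propagate the uncertainties, since intervals spanning zero may simply mean little oxidation.

Next trip, sample one bad and one good site over 24 dry hours. If that doesn't resolve it, measure oxidation with ¹⁵N-nitrite incubations and report those model rates as unconstrained.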